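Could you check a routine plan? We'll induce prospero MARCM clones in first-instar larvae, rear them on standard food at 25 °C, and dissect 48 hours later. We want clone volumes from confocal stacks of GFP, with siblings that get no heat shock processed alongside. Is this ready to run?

Most people would ask about leaky recombination, but your unshocked siblings will reveal that. I paused instead at measuring cells through a label that they must keep making, since cells that shut down can become faint and be misclassified. Fungal spores lying on airway cells, for instance, take up a wall dye poorly, probably because their germination stalls.

Here that would make clones look too small, but it needs time and a slowing of growth. It happens about a week after late induction in larvae prevented from pupariating, when many prospero neuroblasts look quiescent and lose GFP despite still staining for Miranda.

Your clones will be two days old, induced early and growing in well-fed animals. Under those conditions GFP outlines them well. Go ahead, keep the imaging settings constant, and measure the green volumes as planned.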